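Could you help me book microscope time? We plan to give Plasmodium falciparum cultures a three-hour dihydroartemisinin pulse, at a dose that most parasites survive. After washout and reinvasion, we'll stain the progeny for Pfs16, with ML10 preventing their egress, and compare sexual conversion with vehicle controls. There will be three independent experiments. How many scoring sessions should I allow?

Heavy killing would make the rates unreliable, but your dose avoids that.

The booking depends on whether an early protein can be trusted to represent later development, since cells can pass one milestone and miss the next. When rings are pulsed and stained within a single cycle, Pfs16 positivity can climb with no detectable gain in gametocytes, and confirming it takes extra work.

You, however, are staining after reinvasion. In the cycle following exposure, Pfs16 agrees with both reporters and Giemsa counts, so it is a reasonable measure of conversion.

Book three sessions, one per experiment, each long enough to score treated and vehicle slides together. Count positives among all parasites, and calculate one treated-to-control ratio per experiment.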